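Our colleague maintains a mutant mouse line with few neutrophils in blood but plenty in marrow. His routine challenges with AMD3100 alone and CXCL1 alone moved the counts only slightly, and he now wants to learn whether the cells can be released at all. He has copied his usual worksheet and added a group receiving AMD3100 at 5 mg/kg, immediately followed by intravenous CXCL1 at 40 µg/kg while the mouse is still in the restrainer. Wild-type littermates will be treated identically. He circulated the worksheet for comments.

Give AMD3100 first and let 20 minutes pass before injecting CXCL1. Back-to-back injections amount to simultaneous dosing, which at these amounts can cause rapid death in wild-type controls as well as mutants. His uneventful single-agent challenges do not establish that the pair is safe, whereas the same doses have caused no apparent harm when staggered.

The worksheet should be revised as follows.

1. Set humane endpoints with the animal care staff, and begin with a few mice of each genotype, using the planned routes.
2. Draw a small predose blood sample.
3. Administer AMD3100, return the mouse to its cage, and start a 20-minute timer.
4. When it rings, inject CXCL1 intravenously and record this as time zero.
5. Observe without interruption. Distress means stopping and rethinking the dose, route and interval.
6. Give vehicle at the corresponding times to controls and single-agent groups.
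7. Take small samples after one, two and three hours to find the peak.
8. Divide each absolute neutrophil count by that animal's predose count, and present the absolute counts alongside.

Littermates should reach around 8 times baseline with one agent and 10 to 14 times with the staggered pair. Because this is roughly additive, an extra twofold dilution is a sensible start for combination samples. Mice with excessive retention may rise about 40-fold, but their low baseline inflates that figure. If he only needs the cells released, KRH3955 at 2.5 mg/kg intravenously can mobilize retained neutrophils without CXCL1.

The warning rests on little evidence, and other labs' results are mixed. The risk in unirradiated animals is unquantified, and neither a shorter wait nor the opposite order is established. Before committing the colony, he should verify that pilot mice stay healthy and mobilize more with the pair than with either agent.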